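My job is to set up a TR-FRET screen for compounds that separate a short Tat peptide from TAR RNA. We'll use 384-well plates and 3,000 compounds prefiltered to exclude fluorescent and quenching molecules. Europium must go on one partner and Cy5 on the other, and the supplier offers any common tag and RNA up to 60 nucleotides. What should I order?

Optical interference would be most people's first concern, but the library is filtered for it.

What bothers me is hanging detection machinery on something so small. Added bulk can block contacts or supply new ones. Even a little tag can silence a light-driven ion pump in frog egg cells, so I can't assume that any handle is neutral.

For Tat-TAR, the known error is extra signal. Biotin-streptavidin on either partner is bright but largely nonspecific, perhaps from clustering, and I'd miss inhibitors. Full-length TAR also retains too much signal without its binding bulge.

I'll order N-terminally FLAG-tagged peptide, a 31-nucleotide 5′-Cy5 hairpin and europium anti-FLAG, starting at 50, 50 and 2.5 nM respectively. That should be dimmer but displaceable. I'll also get bulge-deleted RNA and arginine-substituted peptide, labelled and unlabelled, plus unlabelled wild types. I'll accept the format only if labelled mutants fall toward background and only the wild types compete.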